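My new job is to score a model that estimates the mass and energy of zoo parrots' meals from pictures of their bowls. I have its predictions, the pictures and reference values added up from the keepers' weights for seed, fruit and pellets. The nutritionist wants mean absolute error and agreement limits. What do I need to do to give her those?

One hugely overstated seed weight would carry into both totals, then get squared in the variance. In Nutrition5k, a human-food benchmark, rare errors like that widen mass and energy limits up to tenfold. I don't know whether our logs contain any.

With the predictions closed, I'll look for impossible totals, odd ingredient weights and components that don't add up to the meal's mass. I'll fix gross errors using the pictures and recalculate the totals. Scoring the same predictions before and after will show how much those errors matter. She'll get both results and a count of edited meals.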